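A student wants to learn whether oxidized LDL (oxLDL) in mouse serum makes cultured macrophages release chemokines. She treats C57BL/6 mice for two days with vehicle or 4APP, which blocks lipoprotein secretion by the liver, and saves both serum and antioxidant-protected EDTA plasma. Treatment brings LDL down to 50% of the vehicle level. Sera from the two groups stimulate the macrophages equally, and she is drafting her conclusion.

**Has she ruled out oxLDL?**

No. Exposure is roughly LDL concentration multiplied by oxidation per unit, which can almost double after 4APP. Twice 50% leaves about 100% of vehicle exposure.

**What should replace cholesterol as her test of depletion?**

She should measure oxLDL per mL of plasma by E06 immunoassay, accepting only a drop beyond assay error and control scatter. The doubling is thinly documented, so she cannot simply assume it.

**What if there is no drop?**

She should also curb oxidation, for instance with Nox2-deficient mice, comparing 4APP against vehicle within each genotype.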